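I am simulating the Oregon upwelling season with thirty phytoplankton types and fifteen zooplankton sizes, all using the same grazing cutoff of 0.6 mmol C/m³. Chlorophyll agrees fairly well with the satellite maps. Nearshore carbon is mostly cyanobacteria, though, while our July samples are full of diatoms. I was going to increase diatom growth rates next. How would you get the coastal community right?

Output like yours can arise when one cutoff shelters all prey sizes equally. Tiny cells, already superior at taking up nutrients, escape their grazers and supply the chlorophyll that diatoms should have supplied.

Leave growth rates alone for now. Replace 0.6 with T = 0.012·V^0.27 mmol C/m³, where V is each grazer's volume in µm³. Sum its prey by size preference, subtract T, floor the result at zero and calculate feeding from that remainder. Small grazers can then suppress cyanobacteria. This relationship awaits experimental confirmation, so compare both versions with your July composition data.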